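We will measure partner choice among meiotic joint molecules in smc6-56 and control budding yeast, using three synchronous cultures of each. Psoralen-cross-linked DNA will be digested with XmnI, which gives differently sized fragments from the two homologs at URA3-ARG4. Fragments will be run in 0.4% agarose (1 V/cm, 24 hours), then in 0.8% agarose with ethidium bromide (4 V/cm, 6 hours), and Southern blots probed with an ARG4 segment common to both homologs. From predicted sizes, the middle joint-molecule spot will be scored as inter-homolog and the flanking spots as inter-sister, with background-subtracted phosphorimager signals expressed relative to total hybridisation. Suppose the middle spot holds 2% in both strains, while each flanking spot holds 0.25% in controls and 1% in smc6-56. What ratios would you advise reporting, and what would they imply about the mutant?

Psoralen cross-linking preserves joint molecules by limiting branch migration. The first gel dimension separates mainly by mass, and the second retards branched DNA. Because the homologs give different XmnI fragments, inter-sister molecules contain two short or two long fragments, while inter-homolog molecules contain one of each and run between them. The common probe detects all three equally.

Could size alone misidentify the flanking spots? Another branched species would have to match both predicted masses and give equal signals on either side. Replication forks form arcs, and three- or four-chromatid molecules are substantially heavier, so the assignment is sound.

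Sum the two flanking spots and report inter-homolog to inter-sister ratios of 4:1 for controls (2% to 0.5%) and 1:1 for smc6-56 (2% to 2%), with the variation among cultures. The mutant has four times as much inter-sister signal, with unchanged inter-homolog signal, raising the total from 2.5% to 4%. The homolog bias among accumulated joint molecules is lost, implying that Smc6 normally limits the formation or persistence of inter-sister intermediates.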